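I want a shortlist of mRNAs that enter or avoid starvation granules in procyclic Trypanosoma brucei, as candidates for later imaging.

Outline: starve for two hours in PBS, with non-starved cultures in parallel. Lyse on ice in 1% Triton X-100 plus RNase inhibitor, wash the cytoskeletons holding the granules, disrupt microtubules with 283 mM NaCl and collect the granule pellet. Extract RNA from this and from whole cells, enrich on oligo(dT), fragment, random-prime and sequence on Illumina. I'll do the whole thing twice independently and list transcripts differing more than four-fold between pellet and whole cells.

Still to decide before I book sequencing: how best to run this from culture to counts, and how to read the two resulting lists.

Let's start with what our methods assume. Oligo(dT) sequencing grew up on yeast and mammalian mRNA and needs poly(A) tails. Trypanosome mRNAs are trans-spliced but also polyadenylated, so we have that property. Could granule transcripts lose their tails and look excluded? We would need a selective loss of roughly three quarters of their capture to fake our cutoff. That is unlikely to be widespread in granules that store mRNA for reuse.

Next, pelleting assumes that what sediments is granule. The microtubule corset is a useful sieve, but it can also retain nuclear material, mitochondrial remnants and large RNA-protein complexes. This could dominate individual hits, so we should sequence the fed pellets too.

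Finally, our counts are relative. If a fraction f of all mRNA reaches the pellet, enrichment cannot exceed 1/f. If most transcripts enter granules to a similar degree, few will stand four-fold above average, whereas excluded ones can fall far below it.

So we can go ahead. We harvest log-phase cells, wash out the medium, starve at 27 °C and confirm granules with a marker such as DHH1. We take whole-cell aliquots just before lysis, fractionate fed and starved cells side by side in the cold, and check RNA integrity by gel, remembering that the fragmented large-subunit rRNA upsets RIN scores. That gives eight libraries, prepared together, at roughly 10–20 million reads each. We count against one representative per repeated gene family, set aside mitochondrial transcripts and low counts, and compare each pellet with its own whole-cell sample, requiring four-fold in both runs. We read the depleted list as candidate avoiders, and the enriched list as candidate preferential entrants, favouring those more enriched in starved than fed pellets. Unlisted transcripts may well enter granules at the average rate. Then we take both ends, plus an average transcript, to single-molecule FISH.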